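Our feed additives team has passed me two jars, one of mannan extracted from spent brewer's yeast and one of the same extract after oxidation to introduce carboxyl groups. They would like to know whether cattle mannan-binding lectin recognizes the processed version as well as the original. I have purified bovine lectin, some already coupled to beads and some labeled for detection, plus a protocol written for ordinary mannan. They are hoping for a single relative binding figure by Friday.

Before promising one number, I should see whether it moves with calcium. With human lectin, the usual 5 mM can shortchange carboxylated mannan, and 30 mM upward brings a partial recovery. Counting ions won't reassure me, because this happens with calcium in overwhelming surplus. I can't assume cattle lectin does the same, as lectins differ and pig surfactant protein D seems largely indifferent to oxidation.

So both jars get full dilution curves at 5, 30 and 100 mM CaCl₂, with no change of level between capture, rinsing and detection. I'll include blanks for each and check that excess EDTA removes the signal.

Then I'll pick a blank-corrected reading below saturation and work out how many times more processed material than original it takes to reach it. If that multiple drops while the original's curve sits still, the buffer was partly responsible. Friday's figure comes from the lowest level where the multiple flattens, even if that takes extra levels. I'll attach the full series and a run near 1.2 mM free calcium for physiological relevance.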